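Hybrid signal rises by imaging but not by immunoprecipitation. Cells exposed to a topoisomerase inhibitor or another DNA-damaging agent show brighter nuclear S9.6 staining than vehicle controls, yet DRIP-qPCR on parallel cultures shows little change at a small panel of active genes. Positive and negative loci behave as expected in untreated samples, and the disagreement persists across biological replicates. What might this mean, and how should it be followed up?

The likeliest explanation is that the extra staining is not RNA:DNA hybrid. S9.6 also binds double-stranded RNA, and much of its signal in fixed cells comes from ribosomal RNA, which redistributes when these drugs stress the nucleolus. With the control loci behaving, DRIP is the more specific result, although only for the sites tested.

The next possibility is a real increase outside the panel, for example at rDNA, repeats or DNA breaks. Topoisomerase inhibition can produce gains and losses within the same gene, which large restriction fragments average out. Finally, short or unstable hybrids may survive fixation but be lost during harvesting or extraction. With a topoisomerase I poison such as camptothecin, immediate SDS lysis turns trapped complexes into permanent nicks, which probably let nearby hybrids unwind. Untreated controls would not reveal this loss.

The quickest discriminating experiment is to treat fixed, permeabilized coverslips from both conditions with buffer alone, RNase T1 plus RNase III, or those two enzymes plus RNase H. One to two hours at 37°C in a compatible magnesium-containing buffer is a reasonable start. Costain for nucleolin and measure nucleoli and nucleoplasm separately at fixed exposure, accounting for DNA content because cell cycle arrest can raise total nuclear signal. An increase removed by T1 and III points to RNA. One that survives them but disappears with RNase H supports hybrids. If it survives everything, suspect nonspecific staining or incomplete digestion, and check the enzyme on a synthetic hybrid.

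If the increase is real, let its location guide the next primers: rDNA for nucleolar signal, or promoters, gene bodies and terminators for nucleoplasmic signal. Leftover eluates will do for a first look. Then run both assays at matched times, such as 10, 30 and 120 minutes, including a spike-in and RNase H controls. For a reversible topoisomerase I poison, compare immediate lysis with lysis after about 15 minutes in warm, drug-free medium, which lets the nicks reseal. For other agents, lyse directly on the dish.

If qPCR remains flat, move to spike-in normalized DRIP-seq to find missed regions, or hybrid CUT&Tag if extraction losses seem likelier. If the imaging remains ambiguous, stain with purified, catalytically inactive GFP-RNase H1. Until then, report the finding as increased S9.6 staining rather than increased R loops.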